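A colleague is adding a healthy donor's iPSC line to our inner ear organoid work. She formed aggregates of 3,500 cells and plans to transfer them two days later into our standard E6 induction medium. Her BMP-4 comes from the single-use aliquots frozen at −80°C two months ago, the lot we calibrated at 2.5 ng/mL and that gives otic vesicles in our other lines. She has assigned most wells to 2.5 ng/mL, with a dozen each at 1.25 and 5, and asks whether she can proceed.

She can proceed as planned. Reusing a BMP-4 concentration becomes risky when the lot or supplier changes, because equal masses of different preparations can have very different activity. That would call for a full titration from 0 to 20 ng/mL. Her aliquots, however, come from the lot already calibrated here, have been stored properly and are well short of their six-month replacement date. Only the cell line is new, and a dose established for one lot generally carries over between healthy lines grown in the same format.

The two neighboring doses are enough for the routine confirmation. On day 3, she should image about ten aggregates per condition and average the outer epithelial thickness from three positions on each. She can expect the established dose to land near 36 µm, with about 6 µm of leeway either way. That benchmark has not held equally well in every lab, so the usual otic vesicle stain around day 21 should stay on her calendar. Nothing in her plate layout needs to change.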